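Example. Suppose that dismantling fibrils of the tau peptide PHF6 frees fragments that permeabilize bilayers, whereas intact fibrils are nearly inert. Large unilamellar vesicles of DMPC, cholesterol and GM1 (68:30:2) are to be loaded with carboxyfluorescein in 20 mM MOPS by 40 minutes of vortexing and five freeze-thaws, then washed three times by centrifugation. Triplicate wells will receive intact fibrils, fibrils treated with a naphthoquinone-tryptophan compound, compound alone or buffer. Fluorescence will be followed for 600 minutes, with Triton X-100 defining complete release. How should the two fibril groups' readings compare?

What I am measuring is carboxyfluorescein escaping from a self-quenching concentration inside the vesicles, so anything that lets it out will raise the signal. My first thought is damage during preparation or spontaneous leakage over ten hours. Vortexing and freeze-thawing happen during loading, however, and the bilayers reseal before the washes remove outside dye. Pure DMPC is leaky near its transition at about 24 °C, but 30% cholesterol largely suppresses that transition and tightens the membrane. With osmotically matched buffer, I expect modest drift. Every group shares the same vesicles and the buffer wells measure that drift, so it cannot create a difference between them. To hide one, it would have to release most of the dye, which is unlikely and would be obvious against Triton.

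Without extrusion, some vesicles will probably have several bilayers. That could reduce the fraction of dye the fragments can reach, but it would affect both groups and would not reverse their order.

I also wonder about the compound. A coloured quinone can absorb some of the excitation and emission light, which would understate release in the treated group. A steady proportional loss largely cancels when each well is scaled to its own Triton reading, and the compound-only wells reveal both dimming and any direct membrane damage. If no active fragments formed, treated fibrils would simply track those wells.

Under the stated supposition, I expect treated fibrils to give a clearly larger rise than intact fibrils, which should stay close to buffer. I would express each well as its rise from baseline divided by its Triton value minus baseline, then compare treated fibrils with compound alone and intact fibrils with buffer. The excess release should be greater for treated fibrils, although its size cannot be predicted from these details.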